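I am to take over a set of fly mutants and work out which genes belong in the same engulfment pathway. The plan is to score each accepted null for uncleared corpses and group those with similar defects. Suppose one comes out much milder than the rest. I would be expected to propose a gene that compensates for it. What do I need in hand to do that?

My argument would depend on that mutant making no functional protein, so I need to see how its null status was established. A blank stain won't satisfy me. The classic drpr^Δ5 stains blank and still gives bands matching short Draper isoforms in adult heads. Nor will a frameshift, since drpr^CR1 keeps short isoforms. I can't conclude that those products do anything, or that my alleles behave alike, but I can check mine.

If the allele is already verified in my tissue and stage, I'll go straight to other candidates. Otherwise, I'll blot that material beside wild type, adding a confirmed protein null if one exists. I should note where the antibody binds, because a C-terminal one won't see an N-terminal fragment. Total mRNA won't tell me which proteins remain.

I'll also score the allele over a deficiency, alongside homozygotes and wild type. No change wouldn't prove it null, but a worse defect would suggest surviving activity. In that case I'll start with a coding-region deletion, confirm protein loss, and score it before proposing any compensating gene.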